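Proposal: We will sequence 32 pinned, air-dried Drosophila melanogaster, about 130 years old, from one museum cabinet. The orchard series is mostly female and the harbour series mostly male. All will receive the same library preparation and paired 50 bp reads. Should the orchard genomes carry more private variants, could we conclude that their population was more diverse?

Review: Your groups differ in body size, and were preserved by a process whose speed depends on size. A bulkier body may stay moist and decay for longer, which no shared cabinet can undo. Here the bulkier bodies are the females, so the orchard genomes may be thinner and more prone to miscalls that would pass for diversity.

In tiny dried flies, preservation appears to outweigh tissue mass: a 1 mg male can give a good genome while a 1.8 mg female gives a weak one. The drying explanation is unproven and laboratories disagree, so compare autosomal quality between the sexes within each series. Flag genomes below 10× depth or 80% breadth, and top up those with unique molecules left. If singletons are 60–74% A/T, against about 55% in modern flies, suspect deamination and exclude them. Before claiming greater diversity, see whether the difference holds among males alone.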